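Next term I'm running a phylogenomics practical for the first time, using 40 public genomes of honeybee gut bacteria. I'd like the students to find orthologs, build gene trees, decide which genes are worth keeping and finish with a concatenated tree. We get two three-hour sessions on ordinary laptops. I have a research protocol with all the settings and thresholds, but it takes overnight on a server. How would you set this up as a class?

I'd have students run every step on a small subset, then hand them your precomputed results for all 40 genomes to interpret. Run the research protocol once beforehand and save each stage as a checkpoint, so anyone whose analysis fails can rejoin immediately.

For the live work, choose 10 to 12 annotated genomes from one group, such as Gilliamella with Frischella as the outgroup. Mixing distant gut genera leaves fewer shared genes and saturated nucleotide alignments.

The first session takes them from genomes to gene trees.

- Allow 30 minutes for the biological question and a look at the files.
- Spend an hour on orthologs, using your protocol's tool if it's quick enough or Proteinortho with DIAMOND otherwise. Teach paralogy while it runs.
- Use the remainder for each pair to align about 20 single-copy genes with MAFFT and run IQ-TREE with GTR+G and 1,000 ultrafast bootstraps. At this size, trees should take seconds to a minute or so each.

The second session is about judgement.

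- Give them an hour to keep or reject genes by alignment quality, informative sites, support and suspicious branches. Plant a paralog and a misaligned sequence for them to find.
- Take another hour to concatenate and compare trees from their best, worst and randomly chosen genes, using equal numbers.
- Finish with the full tree, and discuss why genes disagree even when concatenated support is high.

Save time by cutting genomes and genes while keeping your protocol's tree program and support measure, if they differ from mine. FastTree's local supports can run much higher than IQ-TREE's SH-aLRT, for example, so a cutoff carried over to FastTree may pass nearly every gene. Fewer taxa also shifts support, so check that the cutoffs still reject some genes, or have students rank them and keep the top half.

Rehearse on a modest laptop and allow double that time in class. Send out a pinned conda environment and a test command a week early, since Windows users will need WSL, and keep a Colab notebook ready for failed installations.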